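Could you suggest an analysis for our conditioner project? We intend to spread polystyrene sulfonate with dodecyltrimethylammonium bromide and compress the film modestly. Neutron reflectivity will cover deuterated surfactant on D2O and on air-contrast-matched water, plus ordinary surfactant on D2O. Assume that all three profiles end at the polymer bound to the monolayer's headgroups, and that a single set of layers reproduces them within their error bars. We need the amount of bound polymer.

Fit the three curves together with one structure. Separate coverages become worth testing when any curve shows material beneath the monolayer. That happens in spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, where two isotopic combinations reveal patches and a third resolves none. Your profiles all stop at the bound polymer and agree on one structure, so that concern does not apply.

Share thicknesses and volume fractions, keeping surfactant chains and headgroups equimolar. Multiply the polymer's volume fraction by its layer thickness and mass density, and report that mass per area.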